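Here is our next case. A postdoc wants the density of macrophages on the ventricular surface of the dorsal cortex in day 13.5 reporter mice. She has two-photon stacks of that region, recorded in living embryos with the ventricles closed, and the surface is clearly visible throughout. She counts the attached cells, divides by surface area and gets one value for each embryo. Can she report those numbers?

Anyone who hurriedly raised her numbers to allow for lost cells would overestimate the density. Remember when that loss happens. Once you section and stain a brain, even on slides, macrophages can fall off the exposed lining, which is why we re-embed thick slices in agarose before staining. But she imaged living embryos with closed ventricles. Nothing was sliced, rinsed or transferred to glass, so those steps cannot have dislodged anything. Yes, she should report cells per area just as she calculated, for the superficial region and the age she imaged.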